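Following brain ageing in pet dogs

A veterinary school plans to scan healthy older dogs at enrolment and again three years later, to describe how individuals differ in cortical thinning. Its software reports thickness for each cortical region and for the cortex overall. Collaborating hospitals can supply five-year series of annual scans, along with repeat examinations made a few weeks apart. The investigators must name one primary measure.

Thickness values arise from tracing the inner and outer cortical boundaries on each image. Positioning and scanner state disturb those boundaries at every visit, while ageing moves them gradually. Both influences are partly local and partly shared across the cortex.

A global average therefore suppresses real differences in thinning as well as noise, and cannot be chosen for its steadiness alone. In healthy adult people, the two reductions roughly cancel, placing the mean near or a little above the median region. Whether dogs show this balance must be checked.

Process each animal's images longitudinally. In the five-year series, remove nonlinear age trends, sex and scanner effects, fit each dog's slope in percent per year, and call the variance of those slopes S. Calculate E as half the variance of percentage differences between repeat examinations. Reliability is S/(S + E/T), where T sums the squared deviations of scan times from their mean, here 4.5.

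Recalculate using different hospitals for each component, because rankings from a single source are unstable. Prefer a measure that performs adequately throughout.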